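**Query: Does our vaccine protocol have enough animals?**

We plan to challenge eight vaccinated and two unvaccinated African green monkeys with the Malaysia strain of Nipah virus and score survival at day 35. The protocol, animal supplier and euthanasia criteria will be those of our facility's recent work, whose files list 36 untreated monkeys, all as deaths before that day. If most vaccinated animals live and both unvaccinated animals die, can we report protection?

The 36 recent untreated deaths under the same protocol, supplier and endpoints are what make this design defensible.

Very small control groups cause trouble when zero survival is simply borrowed from a publication. Some untreated African green monkeys survive a Nipah Malaysia challenge reported to be uniformly lethal, and a report of that kind can rest on a single comparable animal. If untreated survival were one half, both of two controls would still die a quarter of the time, and an inert vaccine would seem to save about half its recipients. A facility without its own record should therefore size its control group for some animals to live.

Your baseline is already well measured where the trial will run, so proceed in the usual way.

1. List the earlier untreated animals in the protocol, with their dates, source, endpoints and follow-up, so that reviewers can see the match.
2. State how tightly they limit untreated survival. With no survivors among n animals, the one-sided 95% upper confidence limit is 1 − 0.05^(1/n). That is about 8% for 36 animals, compared with 95% for one.
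3. Assign the ten new animals at random, challenge them together, and apply the same euthanasia criteria to all of them.
4. Confirm infection in the two controls and compare their outcomes with the record. An infected control that survived would show that the challenge is not uniformly lethal in your hands, and it would have to count in the baseline.
5. Report vaccinated survival with its confidence interval, showing the concurrent controls and the earlier untreated animals separately beside it.

If both controls die and most vaccinated monkeys live, you can report protection against death through day 35. Keep the two controls and run the trial as planned.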